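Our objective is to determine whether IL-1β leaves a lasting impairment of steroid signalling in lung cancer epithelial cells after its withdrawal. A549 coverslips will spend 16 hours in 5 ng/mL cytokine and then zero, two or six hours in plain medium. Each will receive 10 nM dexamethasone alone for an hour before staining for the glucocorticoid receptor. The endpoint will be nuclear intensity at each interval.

Each reading will come from cells meeting steroid after the cytokine has gone. That schedule can make active IL-1β look inert when the question is whether it inhibits at all. Our question concerns persistence, so withdrawal is the intended treatment.

We will calculate 100 × nuclear intensity / time-matched steroid-only nuclear intensity, with confidence intervals. A continuous-exposure reference, handled identically, should read about 70. With that reference inhibited, withdrawal values near 100 will mean no clear lasting inhibition, though a small deficit may remain. The withdrawal arms will receive steroid alone as planned.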